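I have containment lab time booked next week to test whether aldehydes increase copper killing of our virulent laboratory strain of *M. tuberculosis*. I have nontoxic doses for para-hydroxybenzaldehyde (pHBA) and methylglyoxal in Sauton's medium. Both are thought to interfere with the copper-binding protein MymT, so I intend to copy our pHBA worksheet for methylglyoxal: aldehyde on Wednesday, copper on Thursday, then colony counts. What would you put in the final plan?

Add methylglyoxal on Thursday, freshly diluted and together with copper, and keep pHBA on Wednesday. Methylglyoxal sensitizes on simultaneous addition, but pretreatment is likely to leave more survivors than copper alone. For pHBA, a day's lead sensitizes and simultaneous addition seems protective. Sharing MymT as an apparent target does not make their timing interchangeable.

On Wednesday, dispense about 200 µL per well of washed, declumped cells at an OD580 of 0.08, adding 1.2 mM pHBA where required. Twenty-four hours later, add the methylglyoxal and a CuSO4 series around 30 µM. Each schedule needs time-matched untreated, aldehyde-only and copper-only controls. Incubate for 10 days at 37°C, then plate from neat to 10⁻⁶.

At each copper dose, compute I = log10(combination / aldehyde only) − log10(copper only / untreated). Sensitization makes this negative. Require unchanged aldehyde-only counts, countable copper-only survivors and a reproducible sign. Report the schedule, and give bounds for counts below detection.

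The protection remains unquantified and unexplained, so add the opposite schedules if you want to check it yourself.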